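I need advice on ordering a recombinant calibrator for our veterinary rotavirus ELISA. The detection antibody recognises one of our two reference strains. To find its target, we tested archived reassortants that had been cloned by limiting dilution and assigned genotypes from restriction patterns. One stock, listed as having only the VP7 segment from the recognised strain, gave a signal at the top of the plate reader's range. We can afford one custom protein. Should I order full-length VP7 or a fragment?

Hold the order until you have confirmed that VP7 is the target. Your choice rests on one stock, and a dilution clone can contain a second reassortant that restriction patterns miss. That virus could supply a different protein from the recognised strain. With a saturated ELISA, even a small amount could look fully positive.

1. Sequence all eleven segments from the tested vial and both reference strains. Examine the chromatograms for overlapping parental bases at multiple positions within any segment. A clean VP7 trace does not establish that the other ten are pure. Note amino acid changes as well, since they can alter binding.
2. Plaque-purify that stock, and genotype and retest several subclones at dilutions within the assay's linear range. Do this even if the traces look clean, because Sanger sequencing can miss minorities below roughly a fifth. Negative subclones that retain the same VP7 would undermine your assignment.
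3. Verify and test an independently derived reassortant and the reciprocal genotype, if the archive has them.

When binding tracks VP7 through the verified clones, you can choose the construct.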